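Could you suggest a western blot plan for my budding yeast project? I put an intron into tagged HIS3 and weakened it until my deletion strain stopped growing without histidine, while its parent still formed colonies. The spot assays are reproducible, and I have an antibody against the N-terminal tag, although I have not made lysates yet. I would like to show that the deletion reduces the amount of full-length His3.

First find an intron variant that gives a strong full-length band in the parent. Colonies can live on His3 levels that a western misses, so your deliberately weakened reporter could leave both lanes blank.

Assemble about four variants, running from the original efficient intron to your current one. If you adjust branchpoint-to-acceptor distance, avoid introducing a closer acceptor. The useful distances must be measured for your intron.

Put every variant into both strains, then run spot assays, RT–PCR and westerns, harvesting from medium containing histidine. For the protein comparison, take the variant whose band is well above background in the parent and clearly diminished in the deletion. Both strains may grow without histidine on that variant, which is fine. Keep the weak version for the growth panel, and show the whole series to link them.

Include the efficient version on each membrane, and look for truncated tagged protein as evidence of expression. If those signals appear but neither strain shows full-length His3 from your test variant, move one step stronger.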